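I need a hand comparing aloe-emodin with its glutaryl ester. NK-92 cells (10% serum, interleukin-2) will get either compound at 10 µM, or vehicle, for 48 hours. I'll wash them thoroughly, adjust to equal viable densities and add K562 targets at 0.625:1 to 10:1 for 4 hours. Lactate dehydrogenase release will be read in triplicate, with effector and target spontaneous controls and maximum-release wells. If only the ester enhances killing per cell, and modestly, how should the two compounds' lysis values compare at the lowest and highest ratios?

Let's sketch how lysis depends on effector number. At 0.625:1, effectors are limiting, so a modest gain per cell gives a nearly proportional gain in a small signal. At higher ratios we have more killing to amplify, until targets begin to run out.

Could toxicity imitate that gain? Anthraquinones can slow growth at around 10 µM, but we wash and match viable densities, so a lower cell yield doesn't reduce the number of effectors added. Damaged effectors could leak lactate dehydrogenase, but we subtract that using spontaneous wells for each pretreatment at each density. To fake enhancement, we would need substantial extra effector death only in coculture. That is unlikely with healthy cultures, and sublethal injury would more naturally reduce killing.

Then we have the ceiling, because NK-92 cells kill K562 efficiently. As a rough illustration, let lysis equal 1 − exp(−kR), where R is the ratio, and let the ester raise k by a quarter. If aloe-emodin gives 7% at 0.625:1, the ester gives about 9%, while at 10:1 we get about 70% and 78%. Only if baseline killing is already near its plateau do the top values merge, for example at 95% and 98%. The series spans sixteenfold, so even then the middle ratios would retain the difference.

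We should therefore expect the ester to give higher lysis than aloe-emodin, which should track vehicle. At 0.625:1, the proportional advantage is greatest, but it amounts to only a few percentage points and may lie within assay noise. At 10:1, the proportional advantage is smaller, but the absolute gap will probably be larger, roughly five to ten points, shrinking if lysis approaches the plateau. We should read the whole curve as a modest leftward shift, with the ester-treated cells reaching the same lysis with fewer effectors.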